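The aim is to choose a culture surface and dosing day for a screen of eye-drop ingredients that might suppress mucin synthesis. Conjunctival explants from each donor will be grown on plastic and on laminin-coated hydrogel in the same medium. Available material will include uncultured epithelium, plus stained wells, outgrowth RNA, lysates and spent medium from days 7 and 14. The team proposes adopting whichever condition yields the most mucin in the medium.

Conditions will first have to demonstrate ongoing synthesis. A culture that is only emptying old granules can still stain and secrete, yet would make a suppressive ingredient look harmless.

1. We will calculate surviving MUC5AC expression as 2^−(outgrowth ΔCq − uncultured ΔCq) within each donor. ΔCq is target Cq minus the mean of several stable references, assuming near-perfect efficiency. Undetectable message disqualifies a condition, provided the references and uncultured target amplify.

2. Reduced lysates will be blotted from 3–8% Tris-acetate gels. Only MUC5AC near or above 500 kDa will count, expressed per microgram against uncultured cells.

3. UEA-1 signal in lysates and equally timed supernatants will be divided by cell protein, so that extra growth cannot win the comparison.

A surface qualifies if transcript and full-size protein remain readily measurable and these, storage and release are stable between harvests. Lacking validated limits, we will set them using sister wells and pilot donors. We will choose the qualifying surface and day closest to uncultured epithelium. If neither surface qualifies, the screen will wait.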